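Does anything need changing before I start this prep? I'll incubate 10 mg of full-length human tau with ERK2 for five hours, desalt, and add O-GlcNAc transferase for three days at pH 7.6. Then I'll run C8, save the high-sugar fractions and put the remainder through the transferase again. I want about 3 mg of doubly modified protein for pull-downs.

Recycling only pays if you can tell finished material from unfinished, and your first step makes both into complex mixtures. Once each group covers a broad range of behaviour, a narrow gap between their averages gives you nowhere useful to cut.

ERK2's many products probably have that effect on the small retention gap made by GlcNAc. Your "high-sugar" pool and your remainder would be practically equivalent, leaving an under-glycosylated bait that could miss sugar-dependent partners.

Move the kinase to the end, because C8 enriches O-GlcNAc tau detectably only before phosphorylation. You lose a modest boost to glycosylation, about 1.4-fold, and ERK2 will still add around 17–19 phosphates. Do both transferase rounds first, checking narrow fractions by MALDI-TOF and removing residual acid before recycling. Expect 3–3.5 mg with about two sugars per molecule. Desalt that pool, phosphorylate it at 100 µM for five hours at 37°C, and recover it without further fractionation.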